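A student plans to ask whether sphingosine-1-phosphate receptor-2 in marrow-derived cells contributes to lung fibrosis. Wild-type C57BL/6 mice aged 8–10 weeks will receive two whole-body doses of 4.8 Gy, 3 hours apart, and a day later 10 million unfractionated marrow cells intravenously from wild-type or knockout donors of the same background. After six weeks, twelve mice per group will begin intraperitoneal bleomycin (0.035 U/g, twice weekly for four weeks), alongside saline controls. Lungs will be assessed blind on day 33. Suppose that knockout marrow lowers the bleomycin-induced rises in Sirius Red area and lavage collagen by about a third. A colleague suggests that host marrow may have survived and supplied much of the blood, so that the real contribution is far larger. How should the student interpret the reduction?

The student should conclude that the receptor in marrow-derived cells contributes to bleomycin-induced fibrosis, and that removing it from those cells reduces the response by about a third. Surviving host marrow is unlikely to conceal a far larger effect.

The colleague's explanation requires substantial host blood production. If the effect scaled roughly with replacement, a true reduction of two-thirds would appear as one-third only if about half the relevant cells remained wild type. However, 9.6 Gy in two fractions is a standard myeloablative dose for C57BL/6 mice, and 10 million marrow cells is a generous graft that faces no meaningful rejection on the same background. After six weeks, circulating myeloid cells and B cells should be roughly 90% donor-derived or more, including the monocytes recruited to injured lung. At 90% replacement, an observed reduction of 33% would correspond to only about 37% with complete replacement. Some host T cells and tissue macrophages persist longer, but that falls well short of host marrow supplying much of the blood.

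Both groups undergo the same irradiation and transplantation, so these procedures do not explain their difference, and the saline controls establish the baseline. Agreement between blinded histology and lavage collagen further supports a real decrease. The remaining two-thirds of the response can reasonably be attributed to other pathways, possibly including the same receptor on lung epithelium, endothelium and fibroblasts, which remain wild type.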